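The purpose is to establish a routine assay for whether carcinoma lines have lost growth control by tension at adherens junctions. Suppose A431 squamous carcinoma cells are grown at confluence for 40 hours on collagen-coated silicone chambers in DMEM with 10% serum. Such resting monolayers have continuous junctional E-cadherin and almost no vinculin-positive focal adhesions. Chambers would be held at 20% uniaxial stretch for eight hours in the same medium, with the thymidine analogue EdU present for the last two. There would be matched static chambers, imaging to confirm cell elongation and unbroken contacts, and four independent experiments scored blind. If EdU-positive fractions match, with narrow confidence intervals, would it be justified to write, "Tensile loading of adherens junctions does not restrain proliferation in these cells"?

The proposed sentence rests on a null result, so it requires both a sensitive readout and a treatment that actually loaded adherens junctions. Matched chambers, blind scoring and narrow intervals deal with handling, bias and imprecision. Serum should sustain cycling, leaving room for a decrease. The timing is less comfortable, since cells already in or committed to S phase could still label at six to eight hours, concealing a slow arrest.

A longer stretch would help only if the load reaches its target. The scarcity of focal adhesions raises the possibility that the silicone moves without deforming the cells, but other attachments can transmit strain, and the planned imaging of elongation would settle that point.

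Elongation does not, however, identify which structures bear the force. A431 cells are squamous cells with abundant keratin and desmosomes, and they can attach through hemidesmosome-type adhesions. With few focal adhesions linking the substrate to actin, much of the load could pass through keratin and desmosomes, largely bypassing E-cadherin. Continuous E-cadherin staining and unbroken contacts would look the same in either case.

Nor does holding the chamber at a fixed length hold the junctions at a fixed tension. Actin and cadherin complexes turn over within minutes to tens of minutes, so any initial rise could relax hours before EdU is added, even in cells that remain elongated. Yet proving that the junctions stay loaded would not rescue the inference, because the treatment must also be selective. Whatever attaches these cells to collagen is strained too, and integrin signalling through focal adhesion kinase (FAK) encourages cycling. An unchanged EdU fraction could be the sum of that stimulus and intact junctional inhibition.

One could not predict from the resting images how much this matters. Experimental evidence indicates that monolayers almost devoid of focal adhesions can nonetheless activate FAK when stretched, apparently enough to offset the inhibition. That evidence is slender and not consistent across groups, so neither the mechanism nor its correction should be assumed.

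I would withhold the sentence and report only no net change in labelling. The authors should repeat the stretched and static comparison with vehicle or FAK inhibitor, initially 10 µM PF-573228 given two hours ahead and maintained during stretch. They should verify with phospho-Tyr925 staining that there is a stretch-induced FAK signal and that this dose suppresses it. Any decrease in EdU that then appears should be attributed to adherens junctions only if α-catenin knockdown, unlike control knockdown, removes it in the inhibitor's presence.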